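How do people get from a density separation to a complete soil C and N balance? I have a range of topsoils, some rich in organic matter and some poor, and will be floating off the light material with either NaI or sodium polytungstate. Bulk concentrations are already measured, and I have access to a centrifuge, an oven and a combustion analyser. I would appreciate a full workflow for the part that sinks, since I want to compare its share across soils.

The biggest decision is to analyse the sinking material with the salt still in it. Many people rinse until it is clean, but both liquids load soil with sodium, and organic matter is released as the salt concentration drops. Spinning harder will not bring dissolved carbon back. Budget on losing something like a tenth of total carbon over three rinses. Richer soils tend to lose more, which would skew your comparison.

1. Run the reagent powder through C and N analysis. Choose clean NaI or low-nitrogen polytungstate, because any impurity in the residue will be counted as soil.
2. Stay with one liquid and calibrate sonication in it. At equal energy, NaI leaves more carbon in the heavy fraction.
3. Following the last separation, remove all the liquid you can, with no rinse afterwards.
4. Put the pellet and any water used to move it in a preweighed dish. Dry at roughly 50 °C until the weight is steady.
5. Note the weight of soil plus salt, grind the whole lot, and keep it desiccated.
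6. For calcareous samples, acid-fumigate weighed portions in a fume hood, as iodide can give off iodine.
7. Agree on halogen trapping with the operator and measure C and N. The effect on instrument wear is not established.
8. For each element, pool (g/kg soil) = measured concentration (g/kg) × weight including salt / initial dry soil weight. The extra weight exactly offsets the dilution.
9. Add the light pools, divide by the bulk value and multiply by 100. Carbon should come fairly close to 100%. Nitrogen over 100% points to contamination, while NaI can give low N recovery with or without rinsing.

The light fractions are normally still rinsed. Evidence on the size of the heavy fraction loss covers few soils, so check yours by comparing washed and unwashed replicates if you need a figure.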